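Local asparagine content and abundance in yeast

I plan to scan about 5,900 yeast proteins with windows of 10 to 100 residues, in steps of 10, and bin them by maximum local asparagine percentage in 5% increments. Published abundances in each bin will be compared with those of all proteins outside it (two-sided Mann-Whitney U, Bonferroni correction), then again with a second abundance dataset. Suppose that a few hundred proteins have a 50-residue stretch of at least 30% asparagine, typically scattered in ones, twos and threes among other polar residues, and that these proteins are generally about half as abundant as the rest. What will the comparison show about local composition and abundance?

The signal has to compete with a wide spread of abundances. Halving is a shift of 0.3 log10 units, against a standard deviation of roughly 0.7. With 300 proteins against the rest, that gives a z score near 7, while Bonferroni correction for about 200 window and bin combinations requires about 3.7. Binning divides that strength, though: 150 proteins give roughly 5, 50 give 3, and 15 give under 2. You need around 80 measured proteins per bin for even odds of significance, so the richest bins will run out of members, especially if scarce proteins are missing from the datasets.

I also considered whether these bins merely collect proteins with runs of five or more asparagines, which are themselves associated with low abundance. Random placement at 30% asparagine produces such a run in roughly 8% of 50-residue windows, rising to about a quarter at 40%, and your stretches are typically scattered. Even if a fifth of the proteins had runs, those would need to be about thirtyfold less abundant to halve the group's geometric mean, and so small a minority could hardly halve its median. Runs matter mainly in the extreme bins of short windows.

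You should therefore see that high local asparagine content is associated with roughly twofold lower abundance, without requiring long runs. Expect significance in the well-populated bins around 30–35% at 50 residues, similar trends at neighbouring window sizes and in the second dataset, and often nonsignificant results in the sparse top bins. This establishes an association, though not that asparagine causes the reduction.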